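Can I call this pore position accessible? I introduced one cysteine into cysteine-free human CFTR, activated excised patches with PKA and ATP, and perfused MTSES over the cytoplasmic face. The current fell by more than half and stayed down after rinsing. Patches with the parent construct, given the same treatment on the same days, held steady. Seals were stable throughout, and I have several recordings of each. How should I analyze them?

Yes, the ordinary interpretation applies. Lasting inhibition becomes ambiguous when the starting construct reacts too. That is the trouble with C832A-CFTR, which keeps other native cysteines. From the cytoplasmic side, 50 µM MTSES can suppress it strongly and permanently, and MTSET can double or triple its current without any introduced site. Reports vary among labs, so anyone using that construct should test it directly.

Your parent has no cysteines, and you have already seen that it tolerates the same exposure. Its steady current also argues against rundown as the explanation.

For each patch, subtract leak and take the stable current before treatment and after rinsing. Calculate fractional inhibition as 1 − I(after)/I(before). Compare mutant and parent values, treating each patch as one replicate, and give the mean and confidence interval along with the concentration and exposure time.

If the difference holds up, report that the introduced cysteine is accessible to cytoplasmic MTSES and that modifying it reduces current. You have no reason to switch reagents or apply a background correction.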